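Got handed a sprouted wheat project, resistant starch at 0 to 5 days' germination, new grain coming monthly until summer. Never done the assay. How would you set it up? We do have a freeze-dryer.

I'd use the Megazyme resistant starch kit (AOAC 2002.02), practising first on its controls and unsprouted flour. Expect low values in raw wheat, often around 1% or less.

Surface-sterilise the grain, steep overnight and germinate in darkness at 20 °C, in three independent batches. Sample daily, including unsteeped grain. Freeze immediately, freeze-dry, mill to 0.5 mm and measure moisture. Drying at 40 °C is a fallback, but lets the amylases keep working.

Digest duplicate 100 mg portions in 4 mL amylase/amyloglucosidase mix, shaking at 37 °C for exactly 16 hours. Add 4 mL ethanol, spin and wash twice with 50% ethanol, decanting carefully. Stir the pellet in 2 mL of 2 M KOH on ice for 20 minutes, add the acetate buffer and digest with amyloglucosidase for 30 minutes at 50 °C. Read with GOPOD at 510 nm, skipping the dilution to 100 mL.

Measure total starch too, after washing out sugars with 80% ethanol, and report per dry weight and per starch, since sprouting consumes it. If the wheat will be eaten cooked, also assay it cooked.

Freeze aliquots of one wholemeal now and include it in every run. Buy enough of one pancreatic amylase lot to last until summer and record its number, since changing lots can shift wheat wholemeal readings, even twofold, while kit controls pass. That would masquerade as a difference between deliveries. Keep some of every flour frozen, too. If you must switch, overlap lots on several flours, and reassay your samples together if they shift unequally.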